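Single-molecule imaging is used to time how long a protein holds on to RNA. For the protein PP7, each stay in a living cell lasts just seconds, and nobody knows why. Widely spaced frames miss most stays. The general point concerns sampling: an empty frame says little about the moments before it.

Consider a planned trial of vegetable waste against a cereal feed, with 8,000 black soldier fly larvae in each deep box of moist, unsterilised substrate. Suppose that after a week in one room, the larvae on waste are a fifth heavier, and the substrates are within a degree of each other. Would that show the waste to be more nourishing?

The trial has a single frame, so any temporary difference could have passed unrecorded. A bout of substrate heating corresponds to the protein's stay. Moderate early warmth may have sped growth on the waste, or overheating may have slowed it on the cereal. Either would exaggerate the waste's merit. Heating unfolds over days, however, so the sampling needn't be fast.

Feeds that end at one temperature can have differed by over 20 °C, and the nutritional claim is therefore unproven. State that earlier temperatures are unknown. In the next run, record each box's core at least daily from setup, and compare whole curves before crediting the feed's composition.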